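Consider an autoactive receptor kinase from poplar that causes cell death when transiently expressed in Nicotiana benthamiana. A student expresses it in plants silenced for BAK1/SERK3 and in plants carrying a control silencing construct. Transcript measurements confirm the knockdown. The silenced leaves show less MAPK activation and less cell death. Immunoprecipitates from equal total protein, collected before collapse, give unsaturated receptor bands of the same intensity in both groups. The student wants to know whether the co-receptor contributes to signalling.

Removing a co-receptor can lower the abundance of its partner, even when inactivating the partner's own kinase raises it. When that happens, a weaker response may simply reflect receptor shortage, and one needs dominant-negative co-receptor variants and phosphorylation per unit of receptor to decide.

Here, equal amounts of extract contain equal amounts of receptor, so shortage cannot explain the difference. Compare MAPK activation and cell death between the groups across independent replicates, as usual, and conclude that the co-receptor contributes to signalling. Attribute the effect to BAK1/SERK3 homologues, since silencing can also reach related SERK genes.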